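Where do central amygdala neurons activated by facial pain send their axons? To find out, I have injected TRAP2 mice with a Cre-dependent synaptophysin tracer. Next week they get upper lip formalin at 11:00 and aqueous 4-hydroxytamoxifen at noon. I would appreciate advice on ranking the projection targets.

Give the 4-hydroxytamoxifen at 16:00, or your map may include axons from neurons responding to handling and puncture. Sham labeling remains raised at two hours but nears baseline around five, whereas formalin labeling persists. This timing is provisional, so first compare formalin and saline at both delays against 4-hydroxytamoxifen alone. Use the delay that brings saline near baseline while preserving formalin labeling. Then rank targets by terminal density above that in saline-tagged mice. Projections from neurons active only during acute pain may be absent.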